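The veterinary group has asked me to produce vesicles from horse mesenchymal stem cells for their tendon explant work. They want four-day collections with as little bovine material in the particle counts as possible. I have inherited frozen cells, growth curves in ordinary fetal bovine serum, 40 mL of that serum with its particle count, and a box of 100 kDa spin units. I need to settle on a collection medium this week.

Those units would remove the particles, but also most of the protein and much of the growth factor activity. Even at 10% serum, I could have living cells that divide sluggishly. Polyethylene glycol cleans about equally well and keeps roughly half the protein.

I'll add 10 mL of sterile 50% w/v polyethylene glycol 6000 to my serum, chill it overnight at 4°C, and spin at 1,500 × g for 30 minutes. The sterile-filtered supernatant goes in at 5%. I can't assume this thinly tested recipe suits horse cells, so I'll check four-day proliferation against dilution-matched untreated serum.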